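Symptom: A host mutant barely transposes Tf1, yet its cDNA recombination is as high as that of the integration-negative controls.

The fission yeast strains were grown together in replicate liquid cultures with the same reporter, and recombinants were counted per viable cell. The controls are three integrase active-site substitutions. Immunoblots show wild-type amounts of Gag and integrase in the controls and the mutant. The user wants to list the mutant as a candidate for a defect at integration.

Assessment: The straightforward reading is correct. Matching an integration-negative control is misleading when that control has lost the integrase protein, as happens with a frameshift. The protein increases recombination independently of catalysis, so its absence lowers the reference by about a third and allows earlier defects to pass. Here the controls are active-site substitutions with normal protein levels. They already include the contribution that the host mutant receives from its own integrase, and no adjustment is needed.

Action: Divide the mutant's recombination frequency by the mean of the three controls. With a ratio close to one, within the variation among alleles and replicates, list the mutant as planned. It is normal for both to sit somewhat below wild type.

Continue with the routine follow-up by measuring mature cDNA on a DNA blot, bearing in mind that this does not show where in the cell the cDNA is. Keep the word "candidate" in the report, because these assays point to a late step without proving that the host protein takes part directly in integration.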